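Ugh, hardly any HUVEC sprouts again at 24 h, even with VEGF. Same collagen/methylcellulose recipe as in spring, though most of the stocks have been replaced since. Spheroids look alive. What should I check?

I'd suspect the new collagen first, since lots gel differently. Check its stock concentration, retitrate the NaOH to pH 7.4, and confirm a drop sets within 30 minutes at 37 °C.

Next is weak VEGF. Try a fresh vial, reconstituted with carrier BSA, at 25 to 50 ng/mL final, alongside bFGF at 25 ng/mL. Sprouting with bFGF alone points to the VEGF.

If neither works, look at the cells, serum and methylcellulose. Use HUVECs at passage 2 to 5, and make sure the methylcellulose was fully dissolved and cleared by centrifugation.

The quickest test is one spheroid batch, swapping in spring leftovers or a colleague's working stocks one at a time, collagen first. If everything fails, thaw fresh cells. Keep today's plate to 48 hours in case they're just slow.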